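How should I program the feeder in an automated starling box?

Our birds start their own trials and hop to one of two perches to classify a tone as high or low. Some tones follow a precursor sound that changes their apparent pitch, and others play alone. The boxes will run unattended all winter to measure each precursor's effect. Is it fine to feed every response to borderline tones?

Put the feeder's high/low boundary at each bird's own estimated perceptual boundary for that precursor. Free food on borderline tones leaves the other errors mostly on one side, so birds still learn to counteract the effect.

Fit cumulative Gaussians jointly to the interleaved conditions, with midpoints at trained boundary + P_c + D. D is a common perch bias, and P_c is the precursor's shift, fixed at zero for lone tones. Using priors from previous sessions or birds, update every trial. Feed "high" above trained boundary + P_c and "low" below, so perch bias still loses food.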